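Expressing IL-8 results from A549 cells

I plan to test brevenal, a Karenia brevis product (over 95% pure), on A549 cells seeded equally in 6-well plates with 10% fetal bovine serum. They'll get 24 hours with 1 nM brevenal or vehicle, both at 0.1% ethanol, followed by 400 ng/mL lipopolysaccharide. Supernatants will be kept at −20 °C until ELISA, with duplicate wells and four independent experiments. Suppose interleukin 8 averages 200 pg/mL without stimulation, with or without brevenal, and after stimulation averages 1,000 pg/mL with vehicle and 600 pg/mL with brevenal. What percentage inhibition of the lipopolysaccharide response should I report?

I first need to separate the response to lipopolysaccharide from what the cells secrete anyway. With vehicle, stimulation adds 1,000 minus 200, or 800 pg/mL. With brevenal, it adds 600 minus 200, or 400 pg/mL. Before trusting that comparison, I want to see whether anything runs out or saturates.

Is there enough brevenal? Assuming 2 mL per well, 1 nM is 2 pmol, or roughly a million molecules per cell for a million cells. Serum and plastic may take up some of this lipophilic compound, so the free concentration could be lower. That would matter for a potency estimate, but it doesn't alter the inhibition observed at this nominal dose.

Could the ELISA be flattening the top value? Many IL-8 standard curves end at around 1,000 to 2,000 pg/mL, so the stimulated vehicle samples may be near the upper limit. Compression there would understate inhibition, but ordinary dilution into the standard range handles it, and nothing here suggests an off-scale reading. Frozen storage should affect the groups similarly, and a common fractional loss cancels in the ratio.

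Could there simply be fewer cells after brevenal? It would take a loss of about 40% to turn 1,000 into 600, and that should also pull basal secretion from 200 to around 120 pg/mL. The baseline is unchanged, ethanol is matched, and toxicity appearing only with stimulation seems unlikely at 1 nM.

I would report 50% inhibition of the lipopolysaccharide-induced IL-8 response, calculated as 100 × (1 − 400/800). I'd calculate it within each of the four experiments using that experiment's own unstimulated values, then give the mean and its uncertainty. The 40% obtained by comparing 600 directly with 1,000 describes the reduction in total IL-8, which includes basal secretion.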